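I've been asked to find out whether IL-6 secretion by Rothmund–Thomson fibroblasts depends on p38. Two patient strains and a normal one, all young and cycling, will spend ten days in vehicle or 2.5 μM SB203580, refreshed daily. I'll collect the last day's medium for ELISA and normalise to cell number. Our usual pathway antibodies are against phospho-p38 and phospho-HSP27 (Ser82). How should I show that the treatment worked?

Neither antibody reports directly on what the drug stops. Phospho-p38 reflects signals arriving at the kinase, and can even rise while catalysis is blocked. HSP27 lies two steps beyond it, by way of MK2. Whenever I judge a block from some distance downstream, other inputs can keep the marker going, and those inputs needn't be the same in controls and patients.

Other kinases can phosphorylate Ser82, and in Rothmund–Thomson fibroblasts that band can stay undiminished with p38 inhibited, although it falls in normal cells. The evidence is limited and nobody knows the mechanism. Still, I could easily end up believing that the drug worked only in my control, and discarding sound IL-6 measurements from the strains I care about.

So I'll order an antibody to total MK2, p38's direct substrate. After collecting the medium, I'll lyse the vehicle and drug cultures of each strain and run them side by side, resolving 45–50 kDa well and keeping the loading control out of that region. Vehicle should give a doublet, whose upper band is activated MK2. Without that doublet the test is inconclusive. I'll count p38 as inhibited when the upper band disappears and the lower remains, even if phospho-HSP27 hasn't moved.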